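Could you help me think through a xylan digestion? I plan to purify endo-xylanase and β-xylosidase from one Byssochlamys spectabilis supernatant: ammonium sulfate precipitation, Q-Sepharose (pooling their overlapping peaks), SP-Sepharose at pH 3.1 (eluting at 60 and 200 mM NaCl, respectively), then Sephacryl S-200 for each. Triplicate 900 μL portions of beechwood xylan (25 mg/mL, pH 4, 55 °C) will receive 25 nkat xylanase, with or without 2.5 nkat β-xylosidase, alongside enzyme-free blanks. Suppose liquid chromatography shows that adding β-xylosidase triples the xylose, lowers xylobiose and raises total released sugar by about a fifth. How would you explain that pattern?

Endo-xylanase cuts within the xylan backbone, producing progressively shorter oligosaccharides. It acts poorly on the shortest, so xylobiose accumulates and relatively little free xylose appears. β-Xylosidase removes single xylose units from the non-reducing ends of those fragments, and splits each xylobiose into two xyloses.

Since both enzymes come from one supernatant and share a Q-Sepharose pool, it is natural to wonder whether the β-xylosidase brings extra xylanase with it. To explain your result, that carryover would have to be substantial beside the 25 nkat already in every digest. Yet the enzymes elute well apart on SP-Sepharose, at 60 and 200 mM NaCl, and then each undergoes gel filtration. Even contamination equal to a tenth of the β-xylosidase activity would add only 0.25 nkat, or 1% more xylanase. That could not triple the xylose, and extra xylanase would tend to produce xylobiose, whereas yours falls.

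Your pattern shows the two enzymes working in sequence. The xylanase supplies short oligosaccharides, and the β-xylosidase converts them to xylose, which explains both the tripling and the loss of xylobiose. The total rises more modestly because much of the new xylose comes from sugar that was already counted as released. The extra fifth plausibly comes from trimming longer fragments into products you can quantify, and from removing oligosaccharides that inhibit the xylanase. Together, the enzymes give a more complete hydrolysis than the xylanase achieves alone.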